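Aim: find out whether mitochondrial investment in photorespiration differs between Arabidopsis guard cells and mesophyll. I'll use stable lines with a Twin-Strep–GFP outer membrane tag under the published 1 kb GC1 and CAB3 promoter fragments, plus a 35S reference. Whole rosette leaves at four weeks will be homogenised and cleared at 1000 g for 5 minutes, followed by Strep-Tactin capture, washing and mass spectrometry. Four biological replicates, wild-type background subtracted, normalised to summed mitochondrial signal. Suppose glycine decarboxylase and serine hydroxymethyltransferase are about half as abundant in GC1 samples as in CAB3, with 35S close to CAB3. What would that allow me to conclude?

Guard cells supply few of a leaf's mitochondria, so mesophyll carry-over into GC1 samples is worth considering. Washing and wild-type subtraction limit it, and any remainder would add photorespiratory enzymes, narrowing the gap rather than creating it. Normalisation accounts for the lower yield, and 35S should resemble CAB3 because mesophyll dominates the leaf. The two enzymes also work together to convert photorespiratory glycine to serine, so their parallel fall makes biological sense.

With consistent replicates, I can conclude that guard cell mitochondria devote about half as much of their protein to these enzymes as mesophyll mitochondria do, indicating lower relative investment in photorespiration.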